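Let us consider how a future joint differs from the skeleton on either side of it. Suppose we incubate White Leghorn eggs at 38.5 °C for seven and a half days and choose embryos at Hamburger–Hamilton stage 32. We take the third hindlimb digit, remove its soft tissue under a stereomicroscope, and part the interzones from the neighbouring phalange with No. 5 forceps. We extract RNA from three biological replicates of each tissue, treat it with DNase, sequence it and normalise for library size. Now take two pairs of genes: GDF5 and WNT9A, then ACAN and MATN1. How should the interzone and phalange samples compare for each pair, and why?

I'll start with where the transcripts are made. At stage 32, interzone cells are turning away from cartilage differentiation and expressing GDF5 and WNT9A, signals associated with joint formation. Chondrocytes in the neighbouring phalange are building matrix, including aggrecan and matrilin-1, encoded by ACAN and MATN1.

The first place those messages could go astray is the dissection. Forceps won't follow a perfect boundary, so some cartilage will travel with the interzone, and some interzone will stay on the phalange or leave with the soft tissue. That shrinks the contrast, but erasing it would require the two samples to contain nearly the same mixture of cells. With interzones visible as bands, I think that unlikely.

Next comes extraction. Cartilage matrix can trap cells, and its proteoglycans can lower RNA recovery. This early cartilage is soft, however, and losses should affect its transcripts broadly alike, mainly reducing yield. DNase removes genomic DNA that might add background, while transcript length and sequence biases largely cancel when I compare the same gene between tissues.

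Finally, library-size normalisation gives each gene's share of the reads. Abundant matrix transcripts could depress other genes' shares in the phalange, but they would have to take up half the library to create even a twofold difference. I'd expect a much smaller distortion, against strongly localised markers.

I therefore expect GDF5 and WNT9A to be higher in the interzone, and ACAN and MATN1 to be higher in the phalange, reflecting joint specification and cartilage matrix production respectively. WNT9A will probably have fewer reads than GDF5. Neither pair need be absent from the other tissue, because the boundary is graded and interzone cells share a chondrogenic origin with their neighbours.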